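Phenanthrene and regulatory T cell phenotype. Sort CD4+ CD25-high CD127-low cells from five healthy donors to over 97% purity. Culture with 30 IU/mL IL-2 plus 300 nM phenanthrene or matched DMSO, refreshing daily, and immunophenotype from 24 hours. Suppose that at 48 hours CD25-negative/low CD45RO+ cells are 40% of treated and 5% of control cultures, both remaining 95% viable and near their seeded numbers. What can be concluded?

Let's start with where the CD25-negative/low cells could have come from. Either the sorted regulatory cells lost CD25, or the few contaminating effectors multiplied. If we seed 100,000 cells, we have at most about 3,000 contaminants, and we need about 40,000 at the end. That is a thirteenfold expansion, or nearly four doublings in 48 hours. Resting human T cells generally take more than a day to begin dividing even with strong receptor stimulation, and we have supplied only modest IL-2 and phenanthrene.

We would also need over a third of the regulatory cells to disappear at the same time to keep the total steady, while viability stayed at 95%. Outgrowth therefore cannot plausibly explain the result. Selective death alone does worse, because enriching 3% to 40% would mean losing more than nine tenths of the culture.

Next we should ask how much the markers tell us. Many regulatory cells already carry CD45RO, so the informative change is in CD25. Its surface level can fall through reduced synthesis, internalisation or shedding without the cell changing lineage. Both arms receive the same IL-2 and DMSO, so those do not explain the difference, but this does limit what we call the new population.

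We can conclude that 300 nM phenanthrene causes roughly a third of the sorted regulatory cells, above the vehicle background, to take on a CD25-negative/low CD45RO+ phenotype within 48 hours. To call that conversion into functional effectors, we would go on to measure FOXP3, its locus methylation, cytokine production and suppression.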